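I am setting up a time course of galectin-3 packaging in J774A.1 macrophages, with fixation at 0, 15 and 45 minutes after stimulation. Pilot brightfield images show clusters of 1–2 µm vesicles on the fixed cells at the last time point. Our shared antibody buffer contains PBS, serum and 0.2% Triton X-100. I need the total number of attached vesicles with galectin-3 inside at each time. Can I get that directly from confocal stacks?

You can get a minimum number, provided you replace that buffer. Those clusters are fragile even when fixed. They can lift off, leaving pits, in 0.01% SDS plus 0.004% Triton, and your buffer has fifty times that Triton concentration. A real rise over time could end up looking flat.

Make a separate permeabilizing solution from 9.79 mL of PBS, 150 µL of 0.1% SDS and 60 µL of 0.1% Triton. The final concentrations are 0.0015% and 0.0006%, respectively. Give every coverslip 8 minutes in it at room temperature and one gentle PBS wash, with no shaking. Then block and stain in PBS with 5% serum, using plain PBS for later rinses.

Something like half the vesicles may still disappear during staining, which is why the stacks cannot give the original total. Measure the surviving fraction at each time point from brightfield counts taken after fixation and again after staining. Support for the recipe is slim, so first test it on a spare coverslip, looking for galectin-3 signal above both isotype and unpermeabilized controls.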